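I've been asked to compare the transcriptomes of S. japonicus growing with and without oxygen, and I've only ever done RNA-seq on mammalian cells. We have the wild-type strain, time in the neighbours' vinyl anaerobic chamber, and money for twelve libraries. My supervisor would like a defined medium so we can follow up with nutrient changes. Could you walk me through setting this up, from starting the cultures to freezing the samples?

I'd compare steadily growing cultures in EMM with 2% glucose at 30 °C, using six biological replicates per condition. Anaerobic growth in EMM can be good at 37 °C but varies between labs for unknown reasons, so pilot it at your temperature first. Japonicus doesn't need the ergosterol and Tween 80 used for anaerobic cerevisiae, so leave them out of both conditions.

1. Make one batch of filter-sterilised EMM, adding supplements only if your strain is auxotrophic. Put medium and plastics in the chamber, loosely capped, 48 hours ahead. Check that it has a 30 °C incubator and oxygen stays below about 20 ppm.
2. Run a pilot growth curve in both conditions to time the harvest, with anaerobic YES as a positive control. Measure after an anaerobic preculture, since lipids made in air support a few divisions. If only anaerobic EMM fails, switch both conditions to yeast nitrogen base without amino acids, plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/L adenine and 75 mg/L each of uracil, histidine and leucine, even for prototrophs. Practise one RNA extraction too. The cells settle quickly, so swirl before reading OD.
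3. Streak from the freezer onto YES and grow for two or three days. Start six precultures in your chosen medium from separate colonies, and split each between air and chamber.
4. Grow for eight to ten generations in each condition, diluting to stay in log phase. Then inoculate 50 mL in 250 mL flasks at an OD600 of 0.05, with matched shaking or stirring. Three pairs on each of two days is manageable.
5. Harvest at the same OD, around 0.4 to 0.5, since growth phase can swamp the oxygen effect. Check under the microscope for hyphae or contamination.
6. Spin 10 mL for one or two minutes, decant and freeze immediately, keeping a spare pellet. Do this inside the chamber for anaerobic samples, as transcripts respond to air within minutes. Pass capped tubes straight out into liquid nitrogen, which should stay outside. Handle aerobic samples with the same timing, and store at -80 °C.

If there's no centrifuge inside, collect the cells on 0.45 µm filters in both conditions. If you also want the early response, use four replicates each of aerobic, adapted anaerobic and 30 minutes after the shift.

The main difference from mammalian work is the cell wall, so extract with hot acid phenol or bead beating, followed by DNase. Stranded poly(A) libraries at 10 to 15 million reads each are plenty.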